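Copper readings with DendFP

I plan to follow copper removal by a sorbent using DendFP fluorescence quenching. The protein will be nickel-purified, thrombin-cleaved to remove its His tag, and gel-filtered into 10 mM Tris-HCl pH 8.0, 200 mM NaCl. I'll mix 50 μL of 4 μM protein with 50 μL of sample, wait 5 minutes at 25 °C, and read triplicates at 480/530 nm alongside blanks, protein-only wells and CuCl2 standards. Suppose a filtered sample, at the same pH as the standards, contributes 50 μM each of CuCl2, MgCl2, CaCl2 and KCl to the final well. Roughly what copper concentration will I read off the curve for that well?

The sample contains magnesium, calcium and potassium that the standards lack. To shift the reading, those ions would have to quench DendFP themselves or displace copper from it when present at only the same concentration as copper.

Neither is likely. Cu²⁺ binds well to histidine and other nitrogen or sulfur donors, and its partly filled d shell allows it to quench a nearby chromophore by energy or electron transfer. Mg²⁺, Ca²⁺ and K⁺ are closed-shell ions with no comparable quenching route. They prefer oxygen donors and typically bind ordinary protein surfaces with millimolar or weaker affinity, so at 50 μM they will barely occupy the copper sites. A transition metal such as iron could interfere, but your sample contains none besides copper.

The three extra salts also add only about 0.35 mM to the ionic strength, against at least 100 mM NaCl supplied by the protein buffer. Tris does bind copper, but standards and sample receive the same Tris with the protein and are at the same pH, so the calibration already includes that effect.

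**You should read roughly 50 μM copper**, within ordinary pipetting and curve-fitting error, with the standards plotted as final well concentrations. Because the sample was diluted twofold with protein, that corresponds to about 100 μM in the original filtrate.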